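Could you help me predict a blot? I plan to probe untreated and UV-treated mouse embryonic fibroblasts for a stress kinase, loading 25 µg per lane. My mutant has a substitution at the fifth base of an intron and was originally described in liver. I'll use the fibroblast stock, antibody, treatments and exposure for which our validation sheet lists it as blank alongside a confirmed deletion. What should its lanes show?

Your control rests on a tiny change that spares the coding sequence. Such changes can reduce production without stopping it, so a blank in one setting may become a band in another. The Atchoum splice allele of GCN2 is an example: the protein is reported absent from macrophages, yet fibroblasts show it with or without UV.

That surprise requires carrying a claim of absence over to untested cells or a different assay. You aren't relying on the liver description, because your own fibroblasts match a deletion under the very conditions you will use. Expect no kinase band in either mutant lane, and run the blot as planned.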